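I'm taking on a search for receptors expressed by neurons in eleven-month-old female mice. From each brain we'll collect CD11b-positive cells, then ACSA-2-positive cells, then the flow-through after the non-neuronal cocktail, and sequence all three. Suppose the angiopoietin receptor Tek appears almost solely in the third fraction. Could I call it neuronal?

Two fractions are chosen for a marker, while the last just receives the rest. In any serial separation, things that no step captures collect at the end, where their properties get attributed to the intended occupant.

Tek is strongly expressed by endothelium, which neither glial selection targets. Vessel cells that evaded the cocktail would produce exactly this pattern, and I'd be chasing a receptor in the wrong cell.

The cocktail can reach 90% purity, but results across labs are uneven, and endothelium or oligodendrocytes can remain. So I'll first check Cldn5, Pecam1 and Olig2 against Map2. If endothelium shows up, I'll try 10 µL of CD31 MicroBeads with the anti-biotin beads. If they work, vascular Tek should fall along with Cldn5. For oligodendrocytes, I'll try anti-O4 before the cocktail. I'll also measure yield, and if the neurons give under about 100 ng of RNA, use one low-input method for all three fractions.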